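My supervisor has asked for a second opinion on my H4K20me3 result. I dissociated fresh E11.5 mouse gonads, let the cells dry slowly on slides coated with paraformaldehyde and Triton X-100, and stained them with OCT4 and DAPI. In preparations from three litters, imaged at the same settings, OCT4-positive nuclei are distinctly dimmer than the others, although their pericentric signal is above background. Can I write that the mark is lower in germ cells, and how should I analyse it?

Yes, that is a sound reading, and an ordinary intensity comparison will support it. Dim germ cells at this age deserve suspicion when they come from routinely fixed tissue sections, where a retained mark can seem to vanish while somatic staining looks fine. Such sections need a further 30 minutes of fixation at 37 °C. You dried freshly dissociated cells onto fixative and detergent, however, so you already have nuclear spreads, the more consistent preparation used to settle that doubt. There is no need to repeat the work with extra fixation.

Subtract local background and calculate the mean H4K20me3 signal for each whole nucleus, then for the above-background areas that overlap dense DAPI. Compare OCT4-positive and OCT4-negative nuclei from the same slide, and plot one ratio per litter with the individual cells displayed behind it. Base the claim on intensity, because germ cell pericentromeres naturally form smaller clusters.

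Spreading can extract loosely bound proteins such as HP1, but that is much less of a concern for a histone modification. Write that H4K20me3 is reduced but still present.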